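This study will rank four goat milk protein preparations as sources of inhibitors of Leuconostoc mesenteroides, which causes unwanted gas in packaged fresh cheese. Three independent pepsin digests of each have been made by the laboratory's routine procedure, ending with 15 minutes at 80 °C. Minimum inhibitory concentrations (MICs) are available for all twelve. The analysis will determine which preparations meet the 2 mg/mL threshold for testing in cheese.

No preparation will be rejected on heated results alone. Heating can weaken lactoferrin digests roughly twentyfold despite lactoferricin's stability, perhaps by damaging other active components. Because this is unestablished for our preparations, no correction factor will be applied.

We will halve three new digests per preparation, terminating one half by heat and the other with 1 M NaOH to a stable pH of 8.0, then equalise pH and salt. Heated-to-unheated MIC ratios consistently reaching four will be treated as evidence of loss. Ranking and advancement will use the unheated MICs.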